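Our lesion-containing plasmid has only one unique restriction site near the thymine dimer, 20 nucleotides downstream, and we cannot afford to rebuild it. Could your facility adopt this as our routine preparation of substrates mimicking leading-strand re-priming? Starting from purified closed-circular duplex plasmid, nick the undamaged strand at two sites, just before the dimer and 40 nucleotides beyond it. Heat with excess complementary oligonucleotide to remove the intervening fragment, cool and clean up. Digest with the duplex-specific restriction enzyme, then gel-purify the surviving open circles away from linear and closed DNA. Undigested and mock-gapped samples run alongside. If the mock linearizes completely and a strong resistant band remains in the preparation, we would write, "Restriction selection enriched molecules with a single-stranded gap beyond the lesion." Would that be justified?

Let's start with where the site ends up. The nicks bracket roughly 40 nucleotides of the undamaged strand, and the site lies 20 nucleotides beyond the dimer, near the middle. Removing the fragment leaves it single-stranded, well away from either duplex junction, so a duplex-specific enzyme should spare it. Molecules that were never nicked, were nicked once, or kept their fragment still have a duplex site and should be cut. That matters because nicked and gapped circles would be hard to separate on the gel alone.

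Could the added oligonucleotide fill the gap and restore the site? It is complementary to the released fragment, so it has the same sense as the exposed lesion strand and won't pair there. Could it distract the enzyme? The captured fragment does carry a duplex site, but there is at most one per plasmid, and you clean up before digesting.

Next I'd wonder about resistance without a gap. The dimer is about two helical turns from the site, so it is unlikely to obstruct cutting, and complete linearization of the mock would rule out both that and a poorly active enzyme. The nicks are similarly distant. Any surviving closed circles are removed on the gel, while a break in the lesion strand within the gap would give linear DNA, which is also removed.

Does the product have the right structure? The lesion strand stays continuous, with the opposite strand ending just before the dimer and resuming downstream, as it would after stalling and re-priming. Your sentence claims only enrichment for that gap, so it doesn't require every molecule to be identical or the preparation to be perfectly pure.

The site you have is well placed for this selection, and there is no need to rebuild. I would adopt the preparation as planned, and with a fully linearized mock and a strong resistant open-circle band, your sentence would be justified.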